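Measuring the shapes of platelets spread on glass is meant to reveal faults in their contractile machinery. Yet mildly inhibiting the motor protein myosin can halve their pulling force while barely changing their shape, probably because little motor activity is needed to look normal.

Insect survival tests can be equally forgiving. At a dose that kills every animal, a mildly weakened bacterium can match its parent, probably because it still overwhelms the host. In both tests, a fraction of normal activity seems to earn full marks.

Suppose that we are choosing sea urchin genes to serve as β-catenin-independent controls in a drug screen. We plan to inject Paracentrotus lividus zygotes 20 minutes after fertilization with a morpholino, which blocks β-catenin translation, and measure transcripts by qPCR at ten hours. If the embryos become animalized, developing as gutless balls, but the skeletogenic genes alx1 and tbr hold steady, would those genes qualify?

Here too, something is being declared unaffected while some activity remains. Fertilization starts a burst of β-catenin production, and a morpholino spares protein already made. That remnant corresponds to the platelet's remaining myosin, and gene activation to its normal outline. Two dependent genes could thus be adopted as independent controls.

Unlike the insect test, this one needs a change of timing rather than dose. In this species, about 20 minutes of translation activates skeletogenic genes to roughly control levels, even in embryos that become animalized. The genes do need β-catenin, and their expression disappears when translation is blocked from the outset. To vet a candidate control, inject unfertilized eggs, fertilize them, and compare them with uninjected and later-blocked siblings. Reject any gene that is lost after the earliest block.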